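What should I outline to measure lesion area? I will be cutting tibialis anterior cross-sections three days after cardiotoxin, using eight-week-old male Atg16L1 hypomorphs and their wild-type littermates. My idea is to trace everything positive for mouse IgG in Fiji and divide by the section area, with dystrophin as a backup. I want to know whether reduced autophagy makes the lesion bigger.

Trace the damaged, infiltrated tissue, using a nuclear stain to find it. An IgG outline could greatly inflate your mutant lesions, because at day 3 most fibres beyond the lesion also contain IgG. Wild-types have no such zone. Your backup won't help, as dystrophin appears inside both these fibres and necrotic ones.

The outer fibres seem to live. By day 6, their region has no internal IgG and dystrophin has returned to the sarcolemma. Bear in mind that nobody has put numbers on those images, and different mice supply each time point.

Draw a second outline around IgG-positive fibres with normal size and shape, peripheral nuclei and no neighbouring infiltrate, and report that as leaky area. Then examine the matching region in extra mice at day 6. Full-sized, IgG-negative fibres with peripheral nuclei and a dystrophin rim support survival. Small, centrally nucleated fibres suggest replacement only if they outnumber those already present in uninjured hypomorphs, and you should confirm that with embryonic myosin.

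Merge the two areas if the region has been replaced. If it is intact, report only the first as lesion.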